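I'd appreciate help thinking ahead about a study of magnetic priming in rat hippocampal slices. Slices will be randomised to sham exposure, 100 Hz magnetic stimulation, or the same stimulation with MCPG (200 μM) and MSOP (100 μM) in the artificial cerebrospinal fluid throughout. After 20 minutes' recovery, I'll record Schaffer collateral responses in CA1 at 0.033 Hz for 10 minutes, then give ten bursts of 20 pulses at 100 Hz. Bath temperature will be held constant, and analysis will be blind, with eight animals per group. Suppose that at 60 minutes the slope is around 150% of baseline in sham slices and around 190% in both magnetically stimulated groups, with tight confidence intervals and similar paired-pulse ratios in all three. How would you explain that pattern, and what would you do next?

Magnetic exposure raises potentiation from about 50% to 90% above baseline, and the increase survives MCPG, a group I/II metabotropic glutamate receptor antagonist, and MSOP, a group III antagonist. Similar paired-pulse ratios argue against a large, lasting change in release probability.

Without a sham-plus-blockers group, could the drugs' own effects be misleading you? They would have to remove the priming and independently add back almost exactly the same 40 points. That is unlikely. MCPG generally leaves CA1 potentiation unchanged or reduces it, and increased basal release under MSOP should lower the paired-pulse ratio.

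The best explanation is therefore metaplasticity: magnetic stimulation makes the synapses easier to potentiate, probably postsynaptically, by a route insensitive to these antagonists at these concentrations. Next I would test whether NMDA receptors trigger it. Apply D-AP5 (50 μM) during magnetic or sham exposure only, wash it out fully before the bursts, and compare with drug-free pairs. Loss of the magnetic advantage, with sham potentiation intact, would implicate NMDA receptors in the priming.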